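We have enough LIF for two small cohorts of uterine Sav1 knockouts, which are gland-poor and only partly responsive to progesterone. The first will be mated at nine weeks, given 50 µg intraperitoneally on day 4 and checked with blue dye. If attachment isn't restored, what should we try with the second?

You're holding a weakened system to a normal timetable, which makes anything slow look defective. Rare sugar-binding proteins get missed that way in phage selections: they accumulate gradually, possibly through weak binding, and the customary rounds end too soon.

Here progesterone is still preparing the uterus when your LIF arrives, so failure would understate what these mice can do.

Keep the dose and move it to 09:00 on day 5, when this line has become receptive. I'd do that for the first cohort too. Expect sites on day 6, and include vehicle-treated mutants. Spend any remaining protein testing whether longer priming also restores decidualization: induce diapause by ovariectomy on day 4, give progesterone daily from day 5, and reactivate with estradiol plus LIF on day 9.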